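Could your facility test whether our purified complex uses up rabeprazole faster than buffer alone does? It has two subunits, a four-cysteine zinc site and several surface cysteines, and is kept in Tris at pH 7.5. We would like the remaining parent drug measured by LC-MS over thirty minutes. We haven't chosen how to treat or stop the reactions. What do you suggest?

The drug forms an adduct that can change hands, and anything transferable can mislead about where it first landed. Free thiols may well remove this disulfide from the zinc site or move it to the other subunit. If you were identifying the reacting subunit, we would include N-ethylmaleimide from the outset and label for only minutes.

You are counting unreacted molecules, though. Exchange does not regenerate the parent sulfoxide, so a molecule that has reacted counts as consumed wherever it ends up.

Use the untreated complex, with no thiol block. Incubate it alongside matched buffer, stop timed aliquots in cold acetonitrile containing an internal standard, and spin out the protein. Avoid acid, which degrades rabeprazole. We will analyse the supernatants promptly and compare the two rates of loss.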